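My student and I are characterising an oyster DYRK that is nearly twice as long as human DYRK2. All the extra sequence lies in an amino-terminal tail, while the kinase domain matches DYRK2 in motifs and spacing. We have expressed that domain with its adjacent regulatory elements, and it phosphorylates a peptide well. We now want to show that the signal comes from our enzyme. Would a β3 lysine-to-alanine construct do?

It should do nicely. The kinases that warrant suspicion are those with a remodelled catalytic core, where atypical motifs or large inserts can accompany considerable activity without the lysine. Your protein's extra length sits outside the core, and the domain itself is conventional, so the standard mutation is appropriate.

Make that single construct and prepare it exactly as you did wild type. Test matching amounts on the peptide within the linear range, with a mock preparation for background. A drop to around background supports assigning the activity to your DYRK.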